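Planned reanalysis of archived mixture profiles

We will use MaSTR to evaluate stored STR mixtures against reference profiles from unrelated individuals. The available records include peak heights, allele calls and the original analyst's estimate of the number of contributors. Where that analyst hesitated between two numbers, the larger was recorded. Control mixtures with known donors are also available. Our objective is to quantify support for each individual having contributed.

Recording the larger number means some models probably contain a surplus contributor. Non-contributors are then expected to exceed 1 on the Simple ("sub-source") LR, which leaves position untracked across loci and runs high.

We will therefore report the Overall ("sub-sub-source") LR, after verifying the software's definitions. It addresses contribution by averaging whole-profile LRs over all contributor positions, and should keep non-contributors below or near 1. Both candidate counts will be run and differing conclusions disclosed. As the evidence is slim, we will check both statistics for non-donors against deliberately overcounted controls.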